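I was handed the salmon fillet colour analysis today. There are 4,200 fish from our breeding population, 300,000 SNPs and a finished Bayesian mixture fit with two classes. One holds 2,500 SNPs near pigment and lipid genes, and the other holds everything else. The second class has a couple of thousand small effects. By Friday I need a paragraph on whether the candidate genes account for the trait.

These counts arise as the sampler chooses among SNPs that are inherited together. Our related fish share long haplotypes, so a faint effect at a pigment gene can be credited to any of many unannotated neighbours. BayesRC could thus fill the big class even if my candidates held every cause.

I can't just assume that happened, though. Leakage may amount to hundreds of effects or thousands, and those magnitudes come from simulated cattle traits. I need a salmon baseline.

I'll generate colour phenotypes from these 4,200 genotypes at our estimated heritability, leaving the classes unchanged. Initially all causal variants will be candidates, and then I'll relocate growing shares outside. Each setting gets replicate fits, compared by class and component with the real counts averaged over independent chains.

My paragraph will list every setting that fits. If candidates alone reproduce the table, I'll write that the counts demonstrate neither missed genes nor a complete list. If those runs leave the remainder nearly empty, I'll take the outside signal seriously.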